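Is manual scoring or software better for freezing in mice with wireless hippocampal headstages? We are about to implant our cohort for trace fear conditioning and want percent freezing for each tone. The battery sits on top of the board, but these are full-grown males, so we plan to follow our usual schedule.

Possibly neither will work. Even full-grown males may prop the headstage on the floor or wall, nose down or head tilted, making rest and freezing look identical to humans and software. Evidence is sparse and no safe weight is established, so pilot first. Film habituated, unconditioned mice side-on for a whole session, with and without the device. If it causes propping or immobility beyond daily variation, lighten or support it and retry. If ambiguity stays common, measure freezing in a separate, unequipped cohort under the same protocol and align your recordings to tones.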